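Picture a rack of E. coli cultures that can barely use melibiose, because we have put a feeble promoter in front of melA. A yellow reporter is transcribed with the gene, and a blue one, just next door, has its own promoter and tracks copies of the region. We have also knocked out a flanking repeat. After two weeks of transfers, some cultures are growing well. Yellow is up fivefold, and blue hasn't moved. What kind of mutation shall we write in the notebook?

Most of you want to say promoter mutation. But ask what the cell gains from being blue. It gains nothing, so a duplication that takes melA and yellow and leaves blue behind is rewarded perfectly well. Didn't we remove the repeat? Yes, and that closed the busiest route. Duplications also form without repeats, and they only have to compete with a handful of very rare substitutions. Once two copies sit side by side, recombination readily makes more.

So we count melA itself. Streak the culture, take a bright colony and an ordinary one, and extract DNA promptly, since arrays shrink without selection. Run qPCR on melA and a faraway single-copy gene. Take melA's Ct minus the reference Ct, then subtract the same difference for the ancestor, which you run in replicate. If the product doubles each cycle, copy number is two raised to minus that answer.

Suppose you get about five copies, and yellow is still up fivefold off selection, after subtracting background. Then dosage explains it. Suppose you get one. Now a promoter mutation is plausible. Sequence the promoter either way, and rebuild any change in the ancestor before you believe it.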